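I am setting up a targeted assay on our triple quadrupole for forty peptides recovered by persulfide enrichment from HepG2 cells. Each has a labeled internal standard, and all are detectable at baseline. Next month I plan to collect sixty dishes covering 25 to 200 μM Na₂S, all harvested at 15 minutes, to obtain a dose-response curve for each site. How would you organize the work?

Hold off on the sixty dishes, because every curve could be flat. Such short sulfide exposures sometimes raise hardly any sites, even though most respond to polysulfide or hours of slow-release donor.

First measure your panel after vehicle, your top dose at 15 minutes and at longer times, and 200 μM Na₂S₄ for 30 minutes. Scale up a sulfide condition only if it responds. If Na₂S₄ also fails, troubleshoot the assay.

This check matters because reports conflict. Some cells gain total persulfidation from 1 to 24 hours of sulfide salts, and the difference remains unexplained.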